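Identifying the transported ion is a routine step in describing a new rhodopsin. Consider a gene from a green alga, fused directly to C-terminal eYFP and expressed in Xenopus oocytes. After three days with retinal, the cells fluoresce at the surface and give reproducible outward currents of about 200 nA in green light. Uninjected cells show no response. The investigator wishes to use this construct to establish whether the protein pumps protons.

Construct design becomes a concern when a fusion gives little or no current. A C-terminal tag or poor delivery may then be concealing activity, and one tests both untagged protein and a version with a targeting leader and the Kir2.1 trafficking signal ahead of the tag. This fusion already produces a clear photocurrent, so the investigator should proceed with it unchanged.

First, record light responses from −120 to +30 mV, subtracting the dark current at each voltage. Repeat with N-methyl-D-glucamine in place of sodium, and then with aspartate in place of chloride. Finally, vary the bath pH from about 5.6 to 8.8, returning to the starting solution to check for drift.

An outward proton pump keeps working through both substitutions. Its current declines as the interior becomes more negative or the bath more acidic, since both oppose proton export, but the direction stays outward. Reversal would suggest a channel and warrant checking the clone, particularly at the conserved arginine of helix III, where one substitution can convert a pump into a proton channel.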